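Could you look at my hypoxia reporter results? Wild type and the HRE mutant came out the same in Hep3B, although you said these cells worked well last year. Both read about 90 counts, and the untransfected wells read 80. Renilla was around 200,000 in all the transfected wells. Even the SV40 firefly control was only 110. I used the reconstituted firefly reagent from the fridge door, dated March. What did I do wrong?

Your firefly reagent has almost certainly gone off. Once reconstituted, it loses activity in the fridge and needs to be kept frozen. Renilla at 200,000 shows that transfection, lysis and the reader all worked, while the SV40 control at 110 shows that firefly wasn't being detected. Wild type and mutant are both at background, so this run says nothing about your HRE and gives no reason to abandon Hep3B.

Make up fresh reagent, bring it to room temperature and test it on leftover SV40 lysate, which should read orders of magnitude above blank. If you froze the other lysates, reread fresh aliquots for both luciferases and you may rescue the experiment. Wells that have already had the Renilla reagent are quenched and can't be reused.

If SV40 stays flat, try a colleague's known active lysate. A signal there points to your lysates or firefly plasmids, while no signal points to the firefly injector or read settings, so add the reagent by hand to check.

If you need to repeat it, run wild type, mutant and SV40 in normoxia and in 1% oxygen for 16 to 24 hours, with 1 mM DMOG as a positive control for induction. Freeze the new reagent in single-use aliquots at -80°C, and read one SV40 well before committing the rest of your samples.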